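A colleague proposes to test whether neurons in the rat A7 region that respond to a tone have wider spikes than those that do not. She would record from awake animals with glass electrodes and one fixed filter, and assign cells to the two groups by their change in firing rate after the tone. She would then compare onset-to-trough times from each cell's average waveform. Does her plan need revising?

The plan is sound. Raw duration misleads in rat A7 when it is used to pick out putative noradrenergic cells, whose spikes overlap ordinary ones in width. That job calls for trough time divided by first-phase duration, together with histology. Here the tone response defines the groups, and she makes no claim about their transmitter. Width is simply the outcome, and absolute time is the right way to express it. She should compare the onset-to-trough times as proposed.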